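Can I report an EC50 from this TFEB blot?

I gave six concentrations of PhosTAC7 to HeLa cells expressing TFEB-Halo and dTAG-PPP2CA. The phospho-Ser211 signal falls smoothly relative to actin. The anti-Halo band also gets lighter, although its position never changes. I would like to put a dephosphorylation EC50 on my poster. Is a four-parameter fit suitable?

That fit could be describing protein loss. Chloroalkane bridges can deplete TFEB-Halo without detectably dephosphorylating it, which fits your lighter, stationary band. Divide phospho-Ser211 by total TFEB, then compare expression-matched cells carrying active PPP2CA, inactive H118Q or just dTAG. Fit an EC50 only if the ratio falls with compound and requires active enzyme. If TFEB merely fades everywhere, retag it with bromoTAG and use 100 nM BDPIC for two hours, keeping those controls. The same phosphatase can act quickly through this non-covalent bridge, which is why every target's tag pairing needs validation.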